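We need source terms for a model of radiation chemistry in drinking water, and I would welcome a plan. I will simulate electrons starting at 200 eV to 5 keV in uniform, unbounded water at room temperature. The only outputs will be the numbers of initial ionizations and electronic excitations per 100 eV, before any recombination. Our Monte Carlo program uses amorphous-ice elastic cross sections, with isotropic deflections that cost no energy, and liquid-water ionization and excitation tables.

Your existing elastic data will do. They become a concern when the answer depends on where slow electrons stop, because ice values give longer distances than radiolysis implies and constant scaling doesn't repair the whole energy range. For that work, liquid-derived elastic paths and angles are the starting choice. Results differ between labs, so you would check both sets against photoinjection, radiolysis and high-energy ranges.

Here you are counting events in water that is the same everywhere and has no edge. A collision that takes no energy moves the next inelastic event without changing its odds of being an ionization or an excitation. No electron can escape, and your count ends before separation can affect recombination.

1. Keep the elastic table and isotropic deflection as they are.

2. Confirm that the inelastic tables cover your energies. These, including the secondary-electron energy distribution, determine the yields.

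3. Launch independent primaries at each starting energy. Choose each collision type in proportion to its cross section at the electron's current energy.

4. At each inelastic event, subtract the energy lost and record the channel. Add any ejected electron to the tracking queue.

5. Follow every electron until it can no longer ionize or electronically excite water. Make sure no distance or step limit ends a track early.

6. For each primary and all its descendants, calculate the yield as 100N/E, where N is the event count and E is the starting energy in eV. Check that deposited energy, including what remains when tracks end, adds up to E.

7. Average over primaries. The standard error is the standard deviation of their yields divided by the square root of the number of primaries.

Label the results as initial yields before recombination, and go ahead with the ice elastic data.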